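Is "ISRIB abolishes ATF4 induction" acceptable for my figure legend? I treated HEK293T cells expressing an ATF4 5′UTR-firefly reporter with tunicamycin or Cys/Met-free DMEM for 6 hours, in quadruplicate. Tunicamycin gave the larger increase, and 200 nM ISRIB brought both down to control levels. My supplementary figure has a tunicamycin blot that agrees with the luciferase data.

That wording is supported for tunicamycin. For Cys/Met-free medium, write "blocks reporter induction" until you have a blot. Expect endogenous ATF4 to fall only partway there, even with firefly at control levels. The smaller increase you noticed matters, because it leaves little room to detect a residual response.

Repeat with control medium, dropout medium and tunicamycin, each with and without ISRIB, and lyse for both assays at 6 hours. Matching the time is important because the evidence for this mismatch is limited and timing may explain some of it.

Check the firefly fold change first. Then calculate (S − I)/(S − U) separately from luminescence and from loading-corrected ATF4 bands, using stressed (S), stressed plus ISRIB (I) and unstressed (U) signals. If S − U is barely larger than the spread of your replicates, the fraction is unreliable.

Give both values in the figure, and word the protein claim from the blot. A leftover starvation band alongside a blocked tunicamycin response means that active ISRIB achieved partial suppression.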